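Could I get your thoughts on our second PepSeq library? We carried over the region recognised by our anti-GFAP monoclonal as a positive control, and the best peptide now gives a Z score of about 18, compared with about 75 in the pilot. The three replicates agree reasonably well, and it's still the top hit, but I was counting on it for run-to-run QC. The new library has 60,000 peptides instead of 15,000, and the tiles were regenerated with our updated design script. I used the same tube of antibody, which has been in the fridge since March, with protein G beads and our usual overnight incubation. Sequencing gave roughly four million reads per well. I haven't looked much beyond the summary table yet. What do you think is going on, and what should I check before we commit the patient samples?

The control probably still works, since Z scores don't transfer well between libraries. I'd check these in order:

1. Compare raw counts and fold enrichment over buffer-only wells. You have about 67 reads per peptide, and thinner coverage or different background bins can lower Z. Downsample the pilot to match and reanalyse both identically. Sequence deeper if that reproduces the drop.
2. Compare the actual peptide sequences, because the new script may have clipped the epitope or changed its flanks. Even with the epitope intact, a small shift or different padding can move Z severalfold either way, and a newly included lone cysteine tends to lower it. If the sequences differ, restore the exact pilot tile in your next order.
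3. If neither explains it, test your antibody beside a fresh aliquot, ideally on both libraries. Fridge storage is usually fine.

If enrichment holds up, proceed with the patient samples. Freeze single-use antibody aliquots and set a new QC range from several runs.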